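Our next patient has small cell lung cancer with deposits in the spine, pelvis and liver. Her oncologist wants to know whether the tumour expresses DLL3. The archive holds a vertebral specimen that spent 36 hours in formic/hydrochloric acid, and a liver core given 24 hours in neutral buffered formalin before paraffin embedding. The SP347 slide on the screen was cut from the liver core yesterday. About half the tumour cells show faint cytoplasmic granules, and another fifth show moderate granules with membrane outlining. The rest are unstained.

Before you interpret those outlines, ask what happened to the piece of tissue on this slide. There is a setting in which membrane staining deserves suspicion. After a day or two in formic/hydrochloric acid, cells that lack DLL3 can acquire membranous staining with this antibody, while cells that express it lose intensity. A membranous-only result from such a block is held as indeterminate.

But our section comes from the liver core, which had formalin and no acid. What happened to the vertebral specimen has no bearing on it. We can read it as we would any routine biopsy.

First, confirm that the run controls worked and that there is enough viable tumour to assess. The section is freshly cut, as we prefer.

Second, record the cytoplasm and the membrane separately. Here we have cytoplasmic granules, the typical appearance of real DLL3, with membrane staining in some of the same cells. That mixture is an ordinary finding in routinely processed tumours. The faint cells count too.

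Third, estimate the percentage of tumour cells at each intensity and calculate the H-score. You take one times the percentage of weak cells, add two times the percentage of moderate cells, and add three times the percentage of strong cells. The scale runs from zero to 300. We have fifty percent weak, twenty percent moderate and none strong, so fifty plus forty gives ninety.

Fourth, have a colleague score the slide independently, and review any disagreement together. Compare your descriptions of the pattern as well, because the number says nothing about where the stain sits.

Finally, write the report. This liver metastasis is DLL3-positive, with granular cytoplasmic and some membranous staining in about seventy percent of tumour cells and an H-score of about ninety. You need no decalcification caveat and no further biopsy, and the result can go to her oncologist.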